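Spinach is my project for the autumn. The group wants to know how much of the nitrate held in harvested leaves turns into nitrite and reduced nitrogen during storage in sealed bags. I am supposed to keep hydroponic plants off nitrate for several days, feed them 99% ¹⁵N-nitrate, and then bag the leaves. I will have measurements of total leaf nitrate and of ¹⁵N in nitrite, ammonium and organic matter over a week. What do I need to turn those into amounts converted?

The usual calculation equates new labeled product with nitrate converted, which misses anything made from unlabeled nitrate in the leaf. Starvation does not guarantee a pure store: in a marine diatom, starving and reloading can give only about 50% labeling. That figure is not established for spinach, so I must treat my leaves' enrichment as unknown until I measure it.

I need three rinsed leaf samples frozen at bagging. In their extracts I will measure total nitrate and ¹⁵N-nitrate, with a known enrichment standard alongside, and take labeled over total as f. I also need starting values for the products, since the plants will assimilate tracer while feeding.

For each product, my estimate is its gain in ¹⁵N divided by f. That assumes a well-mixed store of steady composition, and detached leaves at least have no root supply to refill it. A value near 0.99 would barely change the answer, whereas 0.5 would double it.

I will grow three extra plants per feeding batch and use their f before comparing products with nitrate lost.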